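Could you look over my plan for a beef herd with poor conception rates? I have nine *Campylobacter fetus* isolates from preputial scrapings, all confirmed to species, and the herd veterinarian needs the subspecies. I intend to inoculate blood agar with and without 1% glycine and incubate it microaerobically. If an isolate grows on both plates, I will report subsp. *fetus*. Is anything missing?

Colonies appear on that glycine plate whenever a strain tolerates 1%, which subsp. *venerealis*, including biovar intermedius, can also do. The evidence is thin and the frequency unknown, but your plan could miss a notifiable infection.

The main thing to add is genetic confirmation of all nine isolates. Test for ISCfe1, which indicates *venerealis*. Within that subspecies, *tcyB* is present in intermedius and absent from classical strains. Both markers have occasional exceptions, so settle conflicts by genome phylogeny.

If plates must serve meanwhile, grow several genotyped strains of each subspecies, especially intermedius, on your agar at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Use duplicates, a standard inoculum and blind reading. Requiring growth above 1.1% for *fetus* is the first rule to try, though it is not a proven improvement. Put your actual cutoff in the gap between the subspecies, keeping 1% if only *fetus* grows there. Overlapping ranges or disagreeing duplicates mean the subspecies is undetermined.

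Tell the veterinarian that any plate result is presumptive, and issue the final report after genotyping.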